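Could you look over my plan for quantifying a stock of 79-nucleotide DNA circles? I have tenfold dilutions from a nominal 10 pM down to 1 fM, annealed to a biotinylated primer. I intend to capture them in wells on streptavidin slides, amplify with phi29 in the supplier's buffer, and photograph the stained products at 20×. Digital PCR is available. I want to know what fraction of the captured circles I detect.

The change that matters most is amplifying in 15% PEG 4000. With buffer alone, products flatten into weak, ragged signals with multiple peaks, which get overlooked or counted repeatedly. PEG gives close to one bright, round spot per captured circle, far outperforming compaction oligonucleotides.

1. Capture for two hours at 37 °C, save the unbound material, and wash twice. Expect about half to bind.
2. Combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl phi29 and 27.75 µl of water.
3. Amplify for two hours at 37 °C, sealed and humidified. Wash twice, stain, wash again and image at least three fields.
4. Multiply mean spots per field by well area over field area. Divide this by captured circles, taken as input minus unbound from digital PCR across the ligation junction.

That ratio and your dilution series' log-log slope should both approach one. The optimum rests on one slide type, so compare count, brightness and roundness at 0, 10, 15 and 20% PEG on yours.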